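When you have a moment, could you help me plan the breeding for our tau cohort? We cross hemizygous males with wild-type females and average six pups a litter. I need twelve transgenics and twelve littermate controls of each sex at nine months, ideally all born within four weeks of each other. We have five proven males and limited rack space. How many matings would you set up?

I'd set up about 30 females, as two rounds of 15. Each sex and genotype combination is a quarter of the pups, so 48 pups fills your groups only on average. Aim for 14 per group to cover losses by nine months, which takes about 80 pups, or 13 to 14 litters, to achieve with reasonable confidence. Thirty females should deliver that even if only half rear a litter in time.

1. House each male with three females aged 8 to 16 weeks for 12 days, if your cage limits allow. Adding his bedding to their cage three days earlier helps bring them into estrus.
2. Swap in the second set for another 12 days, keeping births within four weeks.
3. House pregnant females in pairs where permitted, allowing roughly 15 cages during breeding.
4. Genotype before weaning, so you keep only what you need, in about 12 to 16 cages with genotypes mixed and litters spread across groups.

If your colony reliably gets litters from 70% of pairings in that time, two rounds of trios (20 females) will do and will save space.

Group the males at weaning, since mixing them later provokes fights. If your line loses animals before nine months, as PS19 can, keep 15 or 16 transgenics per sex.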